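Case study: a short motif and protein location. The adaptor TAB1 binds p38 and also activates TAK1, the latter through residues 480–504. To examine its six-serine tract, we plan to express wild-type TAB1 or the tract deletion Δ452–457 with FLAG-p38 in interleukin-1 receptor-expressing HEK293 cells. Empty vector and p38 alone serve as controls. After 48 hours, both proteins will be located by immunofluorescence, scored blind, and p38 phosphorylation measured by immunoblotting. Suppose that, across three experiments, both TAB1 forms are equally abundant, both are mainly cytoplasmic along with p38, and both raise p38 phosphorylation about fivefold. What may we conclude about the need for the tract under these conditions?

We can follow the mutant from expression to readout. It accumulates as well as wild type, ends up in the cytoplasm with p38, and gives the same fivefold rise in phosphorylation. Endogenous TAB1 is also present with p38 alone, so the increase depends on what we introduced.

Could the deletion misfold the nearby TAK1-activating region? That would complicate a loss of function, but we have no loss to explain. TAB1 can also promote p38 autophosphorylation directly, so we haven't shown that TAK1 activation is intact. Still, by either route, a protein lacking the tract has done the job.

Could overexpression push phosphorylation to a ceiling by 48 hours? It could conceal a modest difference in potency or timing, but an essential tract would have to leave the mutant largely inactive, and we see a full response.

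We may conclude that residues 452–457 are not required for the mainly cytoplasmic location of TAB1 and p38, or for TAB1 to raise p38 phosphorylation, under these coexpression conditions. A regulatory role at native levels or after interleukin-1 stimulation remains a separate question.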